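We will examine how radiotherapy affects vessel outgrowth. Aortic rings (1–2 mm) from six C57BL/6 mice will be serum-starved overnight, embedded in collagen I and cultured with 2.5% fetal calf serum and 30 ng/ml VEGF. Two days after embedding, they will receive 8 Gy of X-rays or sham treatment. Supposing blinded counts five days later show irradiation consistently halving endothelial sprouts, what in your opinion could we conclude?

The natural reading is that 8 Gy suppresses VEGF-supported vessel outgrowth from mouse aorta. Blinded counts, a sham comparison and a consistent halving across six animals would be good evidence, with rings averaged by treatment within each mouse. The result is also biologically reasonable, since this dose stops many endothelial cells from dividing and five days allows that loss to show.

The rings also contain fibroblasts, smooth muscle cells and macrophages, so might their altered secretions explain the reduction? They could contribute, but that would undermine the conclusion only if the claim were that radiation acts on endothelial cells alone. Your question concerns vessel outgrowth, and radiotherapy exposes these neighbouring cells too. Any inhibition passing through them is part of the effect you set out to measure.

The straightforward reading therefore holds. You could conclude that a single 8 Gy dose, given as sprouting begins, reduces endothelial outgrowth from aortic explants by about half over five days, despite a supply of VEGF.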